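Fluorescence sorting of *Trichoderma reesei* is meant to find the fungal clones that secrete most enzyme. Sorting germlings can miss variants with improved protein processing, which probably becomes limiting only during heavy secretion. Inducing for about three days, then sorting cells freed of their walls, can recover them.

Transport assays have a similar blind spot. Depleting the export protein SEC23A hardly delays traffic in cells with little cargo, probably because SEC23B copes. Heavily loaded cells slow clearly, and averaging everything together conceals them.

Conditions that look equivalent under light demand can thus separate under heavy demand.

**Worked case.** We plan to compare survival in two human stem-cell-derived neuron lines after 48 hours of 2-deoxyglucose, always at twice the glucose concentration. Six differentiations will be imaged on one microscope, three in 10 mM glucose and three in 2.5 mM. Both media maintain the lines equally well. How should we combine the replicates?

The media's equivalence applies to unstressed cells, the counterparts of germlings and lightly loaded cells. Inhibition supplies the demand, and could expose a shortage at 2.5 mM. Pooling would then understate that medium's effect, inflate the scatter and perhaps bury a difference between lines.

Mouse hippocampal neurons give grounds for this suspicion. They can survive 10/20 mM normally, but die increasingly as both sugars are reduced at that ratio, even at glucose levels they tolerate alone. Human neurons need their own test.

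Do not yet count these as six replicates of one treatment. Split each differentiation between 10/20 and 2.5/5 mM, with a glucose-matched mannitol control for each. Calculate excess death over control, and report it by mixture. A hidden shortage should appear as greater excess at 2.5/5 mM. Compare the lines only at identical absolute concentrations.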